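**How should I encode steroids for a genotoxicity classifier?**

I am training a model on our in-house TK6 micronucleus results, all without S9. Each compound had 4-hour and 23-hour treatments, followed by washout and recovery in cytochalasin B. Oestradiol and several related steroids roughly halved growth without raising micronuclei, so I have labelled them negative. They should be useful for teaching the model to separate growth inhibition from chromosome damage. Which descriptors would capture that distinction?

**Best answer**

Mark those labels as unresolved before choosing descriptors, or your model may learn false negatives. A one-day treatment can miss oestradiol-induced micronuclei that appear after two days, even when growth is halved. Recovery does not replace the missing exposure. Slowed cells may need longer to pass through mitosis with the steroid present, although that explanation is unproven.

Ask the lab to retest as follows.

1. Seed at 100,000 cells/mL and dose the next day. Run 4-hour, 23-hour and **48-hour exposures** together, each with time-matched controls. The shortest still matters because some compounds respond best to a brief, high concentration.
2. Wash out the steroid, then give 23 hours in 4.5 µg/mL cytochalasin B. Harvests fall 27, 46 and 71 hours after dosing. Stay below one million cells/mL and log dilutions.
3. Count parallel cultures lacking cytochalasin B. Doublings are log2(final count/initial count), corrected for dilution, and relative population doubling is 100 × treated doublings/control doublings.
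4. Aim for about 50% at the top of each arm. For oestradiol, try closely spaced concentrations up to roughly 75 µM in both longer arms. Find the other steroids' ranges separately, since longer exposure can require over tenfold less compound.
5. Label a compound positive if any arm gives a significant, concentration-related rise beyond historical control limits at acceptable toxicity, ideally across three independent experiments. Label it negative without S9 only when all three arms are valid and negative.
6. For negatives, examine cell cycle distribution or p21 at the end of exposure. Marked arrest casts doubt on the schedule, but cannot justify a positive label.

Store exposure time beside every label. Support for 48 hours is limited to one group's oestradiol work, so using it for your other steroids is a precaution. Comparing their arms will show whether it matters.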